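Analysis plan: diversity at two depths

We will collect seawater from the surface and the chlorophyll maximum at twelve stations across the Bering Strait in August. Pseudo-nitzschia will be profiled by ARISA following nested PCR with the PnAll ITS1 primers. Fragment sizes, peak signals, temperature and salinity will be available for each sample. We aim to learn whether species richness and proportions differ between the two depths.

Peaks will be classified before counting, using calibrated sizes and sequencing of common products. In Alaskan waters this assay commonly amplifies Fragilariopsis oceanica at 190 bp, inflating richness and shrinking true proportions. Its share tends to rise in colder, saltier water, which could imitate a depth effect. We will first try counting confirmed Pseudo-nitzschia species only, with their summed signal as the denominator, then check whether using all peaks changes the values or depth contrast. Results will be labelled as confirmed species, accompanied by separate F. oceanica and unassigned shares of total signal.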